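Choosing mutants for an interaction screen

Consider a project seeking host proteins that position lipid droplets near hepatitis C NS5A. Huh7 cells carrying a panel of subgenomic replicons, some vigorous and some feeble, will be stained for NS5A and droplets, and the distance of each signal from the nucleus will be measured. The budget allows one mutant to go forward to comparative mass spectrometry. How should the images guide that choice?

Most people would pick the mutant that looks least like wild type, perhaps confirming it from a plasmid. That risks spending the budget on a general consequence of poor replication. The plasmid is an incomplete safeguard, as it makes some NS5A mutants cluster that do not cluster in replicons.

Instead, judge each candidate against equally feeble replicons. Find preferably two with known RNA replication defects caused by changes in a separate region, and verify matching replicon RNA and NS5A levels on the day of fixation. Image them with the candidate and wild type. Sample cells randomly, measure amount and distance separately, and compare distances blind at similar total viral staining.

This comparison can distinguish mutants. For one isolate at least, S225A gathers NS5A around the Huh7 nucleus, while the similarly impaired P315A leaves it dispersed. Laboratories do not all see the same patterns, however, and droplets need not follow NS5A, so test both signals in your cells.

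Send forward the candidate whose shift repeats in independent experiments while its matched controls resemble wild type.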